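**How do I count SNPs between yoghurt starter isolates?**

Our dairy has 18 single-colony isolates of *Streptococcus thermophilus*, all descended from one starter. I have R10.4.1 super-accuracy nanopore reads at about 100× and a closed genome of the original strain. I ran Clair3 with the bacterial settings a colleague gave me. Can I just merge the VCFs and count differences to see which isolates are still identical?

**Best answer**

Check whether those settings include `--haploid_precise`. Clair3 sometimes labels a well-supported SNP heterozygous, and that option silently discards it. If every carrier loses the SNP, different isolates can look identical, and rechecking your merged sites will never reveal it. Accepting all heterozygous calls adds more errors than it fixes.

Run BCFtools or PACU on the same alignments. Filter each caller separately, starting near 0.8 allele frequency and choosing quality cutoffs from its own scores. Pool sites from both callers and all 18 isolates, then recount bases at each site in every isolate. Assign N unless both strands show a clear majority.

Where the callers disagree, rerun Clair3 without the haploid option, and restore heterozygous calls only if the second caller and read counts support them. Keep repeats with unique mapping and normal depth, since long reads can resolve SNPs there.

Mapping is a sensible default, but check borderline groups against polished assemblies. Evidence for the dropped calls comes from Enterobacterales and one Clair3 version, so validate both approaches against Illumina on a few starter isolates.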